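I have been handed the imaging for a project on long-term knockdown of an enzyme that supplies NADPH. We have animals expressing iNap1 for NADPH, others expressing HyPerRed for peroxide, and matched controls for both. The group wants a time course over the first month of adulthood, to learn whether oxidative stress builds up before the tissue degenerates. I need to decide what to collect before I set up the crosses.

Above all, I must show that the sensors still work in every genotype at every age. Weeks of disturbed redox metabolism may extinguish them faster than ageing alone, so stressed tissue could seem to contain less peroxide. Matched ages and settings would not save me. The evidence is thin and the onset unknown, so I will pilot several ages from about day five.

Sensorless tissue will define background. I will challenge iNap1 with cumene hydroperoxide and then NADPH in permeabilized tissue, and HyPerRed with peroxide and then pyruvate. Stress should lower iNap1 excited at 405 nm and raise HyPerRed, so if both dim, I will suspect failure.

I will compare only ages at which all groups are visible and responsive. Dark samples get counted by genotype as unmeasurable, since darkness tells me nothing reliable about stress.

I also need spare animals for the last time point. I will stain their fixed tissue for 4-hydroxynonenal, normalized to N-cadherin in a defined region, which reports lipid damage without needing a working sensor.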